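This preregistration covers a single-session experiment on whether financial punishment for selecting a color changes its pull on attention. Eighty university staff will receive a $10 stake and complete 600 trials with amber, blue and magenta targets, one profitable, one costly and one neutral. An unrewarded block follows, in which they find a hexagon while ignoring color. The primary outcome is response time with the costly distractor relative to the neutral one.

Selection is punished only if succeeding pays less than failing, which a steeper charge for failure would undo. Failures will therefore never alter the balance. Four-fifths of costly-color successes will deduct 10¢ and the remainder will add 10¢, averaging −6¢. The profitable color mirrors this, and neutral pays zero. People generally keep answering anyway, and we will offset any shortfall by always showing the color trailing in successes.

Alongside a Bayes factor for the primary contrast, we will test whether mentioning color at debriefing interacts with distractor type, since purposeful skipping predicts capture particularly in those participants.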